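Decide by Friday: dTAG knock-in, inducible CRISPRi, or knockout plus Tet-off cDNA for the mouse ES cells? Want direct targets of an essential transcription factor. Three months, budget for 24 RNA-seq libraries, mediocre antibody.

Go with the dTAG knock-in. It typically removes the protein within an hour or two, so you can read transcription before secondary effects spread. CRISPRi and Tet-off usually take a day or more, mixing direct targets with differentiation and death. An HA tag also gets around your antibody.

1. In weeks 1 and 2, build an FKBP12 F36V donor with 2xHA, a 2A-linked selection marker and 500 to 800 bp arms. Tag the end furthest from known functional domains, or try both in parallel. Order the donors and two guides per end by Friday.
2. In weeks 3 to 6, target the cells and screen about 96 clones. Keep at least two homozygous clones with sequenced junctions. Paired donors with different markers help enrich for biallelic tagging.
3. In weeks 7 and 8, confirm normal growth and pluripotency markers, then test 50 to 500 nM dTAG-13 or dTAGV-1 by HA western. Aim for over 90% loss within two hours.
4. In weeks 9 to 12, collect, sequence and analyse. Book the sequencing slot now.

Use 18 libraries for DMSO, two hours and six hours of degrader, in two clones with three replicates each. Spend the remaining six on parental cells with DMSO or six hours of degrader, in triplicate. Stagger the additions and harvest together.

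If you can, make these SLAM-seq libraries, labelling with 4-thiouridine for the final hour, because stable mRNAs hide early changes. Otherwise, use rRNA-depleted total RNA and analyse intronic reads. Genes responding at two hours in both clones are your best direct candidates, and HA CUT&RUN would strengthen the case later.

Knockout plus Tet-off cDNA is better if neither end tolerates a tag, while CRISPRi makes sense mainly if you already have the line and can accept indirect targets. If you have only heterozygous clones at week 6, disrupt the untagged allele and check that the cells remain normal.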